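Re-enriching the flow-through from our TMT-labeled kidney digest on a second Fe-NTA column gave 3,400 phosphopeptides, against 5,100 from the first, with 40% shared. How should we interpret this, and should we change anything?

Most likely the first column left a real share of the phosphopeptides behind, since a second pass after efficient capture usually gives much less. If the 40% refers to the second run, you gained about 2,040 peptides, for 7,140 in total. Counts can exaggerate the loss, though, because weak leftovers are easier to identify in a simpler mixture, and even repeat injections overlap only partly.

The quickest check is to compare summed phosphopeptide MS1 intensity, allowing for the fraction injected. If the second pass has under about 10 to 15% of the first, you're probably just sampling deeper, though this misses anything that binds neither column. If it has a third or more, I'd consider these causes in order:

- The loading buffer was too stringent. TMT-labeled phosphopeptides can pass through Fe-NTA in buffers that suit unlabeled ones, even 6% acetic acid. Try equilibrating and loading in 0.5% acetic acid without acetonitrile, allowing 30 minutes with gentle mixing. Confirm a pH near 3, since leftover labeling buffer can raise it. For specificity, wash with 1% TFA in 80% acetonitrile, then 0.5% acetic acid.
- The column was overloaded. This is likeliest if the second pass is richer in singly phosphorylated peptides, which get outcompeted first. Check the whole pool's mass against the rated capacity, and halve the load or double the resin.
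- Something competed for the iron. Phosphate, EDTA, phosphatase inhibitors and tissue nucleic acids can all interfere. Use benzonase and protein precipitation before digestion, and desalt thoroughly after labeling.

Milder loading may not help on every resin or with TMTpro, so split a spare labeled aliquot three ways: your usual conditions, 0.5% acetic acid, and your usual buffer at a quarter of the load per amount of resin. Re-enrich each desalted flow-through in 0.5% acetic acid, and compare specificity and each first pass's share of the signal. Better capture in mild acid points to the buffer, better capture at low load to overloading or competitors, and neither to a tired column.

Your current data are usable, because the channels were pooled before enrichment and shared the same losses. Search both runs together and summarize to sites so nothing counts twice. Next time, if the cause is still unclear, keep both passes, combine the eluates and run 8 to 12 high-pH fractions, which should add more depth than a third enrichment.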